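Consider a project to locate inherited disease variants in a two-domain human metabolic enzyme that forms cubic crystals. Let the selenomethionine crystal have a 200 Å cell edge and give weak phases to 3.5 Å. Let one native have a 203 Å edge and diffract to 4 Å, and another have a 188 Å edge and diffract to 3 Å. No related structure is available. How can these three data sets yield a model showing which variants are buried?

Crystals of one protein can settle into different cells, and each then samples the molecular transform differently. Averaging their densities thus constrains the phases, whereas an isomorphous copy adds little.

The process needs a mask and an operator between cells, both crude at first. Under those conditions, a cubic two-domain protein is known to gain an identifiable domain from a partner 1–2% longer in edge. A sharper partner about 6% shorter reportedly gives uninterpretable density. Resolution alone therefore cannot choose the partner.

Here the differences are (203 − 200)/200 = +1.5% and (188 − 200)/200 = −6%. So average with the 203 Å crystal first, checking non-isomorphism, multiplicity and outer-shell I/σ. Because one precedent makes no rule, compare connectivity with matching runs using the 188 Å crystal and no partner.

Low-resolution averaging can assign domains, but judging burial needs the 3 Å data. Molecular replacement finds each domain's placement afresh, and density can locate, marginally, a domain that crude coordinates miss. If the close-cell map is best, search the 188 Å cell with each domain's averaged density, and build once combined phases make both readable.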